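Why would having more of something give a smaller response? I've been reading about a fungus that turns yellow near a certain bacterium. Sparse growth colors well, but a thick mat hardly changes, possibly because every cell gets a smaller portion of the bacterial inducer.

Then there is the transporter OCT1, which carries drugs across cell membranes. A second drug, expected to hasten export of the first, can slow it, possibly by building up inside and occupying the exit. In both cases, each participant's performance seems to depend on who else is sharing.

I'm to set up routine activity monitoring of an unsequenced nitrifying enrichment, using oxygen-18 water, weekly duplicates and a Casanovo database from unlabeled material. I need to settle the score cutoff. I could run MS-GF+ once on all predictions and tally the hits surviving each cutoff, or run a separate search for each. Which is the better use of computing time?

The tally treats candidates as independent, but they share something limited, so removing one changes how others fare. Spectrum assignments are my inducer or exit, and wrong same-mass predictions are the crowd that takes them from true peptides. A tally can only fall as the cutoff rises. It would hide every recovered peptide and steer me toward a permissive setting that understates activity.

I'll run separate searches, starting above 0.99. Strict filtering can give a net gain in correct labeled peptides, but only if the variants are gone before spectra are assigned. I'll inspect the spectra that switch sequence, and adopt the cutoff giving the most labeled peptides that are found in both duplicates and match reference proteins from plausible organisms.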